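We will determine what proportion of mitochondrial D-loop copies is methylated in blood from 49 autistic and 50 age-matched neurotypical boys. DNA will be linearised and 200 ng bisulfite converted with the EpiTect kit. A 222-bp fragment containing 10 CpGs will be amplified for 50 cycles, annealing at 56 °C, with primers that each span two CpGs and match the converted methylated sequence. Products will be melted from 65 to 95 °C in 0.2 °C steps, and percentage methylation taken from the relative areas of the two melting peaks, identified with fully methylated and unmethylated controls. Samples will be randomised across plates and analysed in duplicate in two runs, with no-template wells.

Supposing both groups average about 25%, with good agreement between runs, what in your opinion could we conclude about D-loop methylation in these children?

Let's follow both templates into the PCR. Methylated copies match our primers perfectly, while unmethylated copies carry two mismatches per primer. Including CpGs can offset PCR's usual preference for unmethylated DNA, but with four at 56 °C we can't assume a balance, and overcorrection is likely.

How much would matter? Peak areas report product, so a roughly thirty-fold advantage turns 1% methylation into 25%. Two mismatched priming steps could plausibly supply that. With roughly millions of mitochondrial copies going in, we reach plateau well before cycle 50, and the extra cycles won't restore the starting ratio. Pure controls locate the peaks but cannot reveal this competition, and the bias will repeat faithfully between runs.

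Incomplete conversion could add to it. Linearising helps, but poorly converted copies also retain the CpGs our primers favour.

So we can't conclude that a quarter of copies are methylated. The true level is probably much lower, possibly near zero. We can say only that this assay detected no group difference. To quantify methylation, we should run known mixtures, such as 0, 0.1, 1, 5, 25 and 100%, and confirm by bisulfite sequencing with CpG-free primers and a conversion control.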